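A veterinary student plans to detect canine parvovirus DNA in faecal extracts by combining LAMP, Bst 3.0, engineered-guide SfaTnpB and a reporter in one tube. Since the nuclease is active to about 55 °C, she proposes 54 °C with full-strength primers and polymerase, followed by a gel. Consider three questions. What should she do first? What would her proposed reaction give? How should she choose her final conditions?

1. She should first move to 46–48 °C and dilute the mix, cutting the primer share by roughly two-thirds. This pair detects best there.
2. Her proposed reaction would give amplified DNA without reporter signal. Primers and polymerase together inhibit SfaTnpB, and its heat tolerance alone misleads. The failure near 54 °C might involve excess amplicon or an unstable nuclease–guide complex.
3. She should compare fluorescence and detection limits, since bright, cool reactions can lack ladders. Her starting choice should be 48 °C with 1.2 μl primer mix per 35 μl.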